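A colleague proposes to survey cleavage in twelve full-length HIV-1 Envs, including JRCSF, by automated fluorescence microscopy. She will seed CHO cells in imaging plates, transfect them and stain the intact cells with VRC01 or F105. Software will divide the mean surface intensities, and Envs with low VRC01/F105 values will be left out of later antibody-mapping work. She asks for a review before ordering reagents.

The exclusion rule needs changing. In flow cytometry on transfected 293T cells, JRCSF is well expressed and behaves as efficiently cleaved, yet VRC01 and b12 barely stain it, though they neutralize its pseudovirus. With F105 also near background, the ratio is uninformative. Whether CHO cells behave likewise isn't established, but the software should allow for it.

Why is the staining so weak? The glycosylation site at position 197 limits VRC01 and b12 binding in JRCSF, probably because its glycan obstructs access. That site doesn't explain the low F105 signal. Her decision doesn't depend on the mechanism, since a ratio of background signals is unusable whatever the cause.

She should add wells for 2G12 or PGT121, choosing an epitope each isolate carries, to measure expression outside the CD4 binding site. PGT151 and F105 should each be judged against that marker, with strong PGT151 and weak F105 supporting cleavage. JRFL belongs on the plate as a reference. I recommend approval once dim Envs are routed to these comparisons and retained in the meantime.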